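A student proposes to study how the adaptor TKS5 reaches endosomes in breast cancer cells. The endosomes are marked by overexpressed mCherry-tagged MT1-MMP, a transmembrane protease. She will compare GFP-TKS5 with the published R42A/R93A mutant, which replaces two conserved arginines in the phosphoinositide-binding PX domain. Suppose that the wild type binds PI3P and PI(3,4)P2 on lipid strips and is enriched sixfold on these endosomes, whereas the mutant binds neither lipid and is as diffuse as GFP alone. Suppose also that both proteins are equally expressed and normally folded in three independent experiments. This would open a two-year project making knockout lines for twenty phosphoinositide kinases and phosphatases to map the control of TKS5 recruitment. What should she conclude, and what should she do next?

The tempting conclusion is that phosphoinositides recruit TKS5, since one mutation removes both lipid binding and localisation. Poor expression and misfolding are excluded by the stated results, and a reproducible sixfold enrichment is unlikely to be noise. Lipid strips can misreport specificity, but that would mostly change which lipid she pursues.

A deeper problem is what the mutant can prove. This inference works when the altered residues serve only lipid binding and the compartment marker is a bystander. Here the marker is an overexpressed transmembrane protein with a tail facing the cytosol, and I know from general cell biology that MT1-MMP and TKS5 work together in matrix invasion. PX domains can also bind proteins, including cargo tails. The arginines might therefore support an interaction with MT1-MMP or an associated protein, and a normally folded mutant could lose that along with lipid binding. Every observation would look the same.

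Against this, PI3P is abundant on endosomes, and conserved PX arginines commonly contact its headgroup. I think a lipid contribution is more likely than not. However, she has never changed the lipid in a cell, or seen recruitment without excess MT1-MMP. There is a real risk of spending two years mapping a localisation that her marker creates.

She should conclude only that these arginines are needed for lipid binding on strips and for recruitment to MT1-MMP-loaded endosomes. Before making knockouts, she should spend a few weeks on a crossed experiment with wild-type TKS5. She should image it with and without MT1-MMP overexpression, identifying endosomes by an endogenous marker. In both settings she should acutely deplete the candidate lipids, using VPS34 inhibition for PI3P and a recruitable phosphatase for PI(3,4)P2, with lipid probes reporting the loss.

If recruitment occurs at native MT1-MMP levels and falls with the lipid, the enzyme project is justified. If it needs excess protease or survives depletion, she should investigate the association with MT1-MMP instead.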